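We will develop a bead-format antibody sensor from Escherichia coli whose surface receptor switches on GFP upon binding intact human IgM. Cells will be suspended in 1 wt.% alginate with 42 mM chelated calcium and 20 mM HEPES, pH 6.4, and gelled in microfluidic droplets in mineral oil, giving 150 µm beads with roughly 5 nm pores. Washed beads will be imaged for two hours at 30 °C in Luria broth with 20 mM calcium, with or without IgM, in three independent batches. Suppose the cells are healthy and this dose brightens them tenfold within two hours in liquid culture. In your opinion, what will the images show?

The liquid culture result establishes that the receptor and reporter work, so the question is whether IgM can reach cells inside the gel. A 150 µm bead is little obstacle to small solutes, which reach its centre in seconds to tens of seconds. Nutrients should therefore enter readily.

Intact IgM is a pentamer of roughly 900 to 970 kDa and about 30 nm across, around six times the stated pore size. Alginate has a spread of pore sizes, but occasional larger openings are unlikely to provide continuous paths for such a molecule. Because this is exclusion by size, a longer incubation would help little. The 20 mM calcium in the broth also keeps the gel crosslinked, so it should not loosen much over two hours.

Cells exposed at the surface, in cracks or escaping into the broth could still bind IgM. These would be a small minority, and their fluorescence would not demonstrate sensing within the bead.

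I recommend testing entry with fluorescently labelled IgM by confocal microscopy, and dissolving some beads with citrate to confirm that the washed, released cells respond. A working sensor will probably need a macroporous matrix or cells tethered to the bead surface.

As designed, the images will show beads with IgM looking much like those without it in all three batches, at baseline fluorescence apart from perhaps a few bright cells at the edges. The tenfold brightening will not appear.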